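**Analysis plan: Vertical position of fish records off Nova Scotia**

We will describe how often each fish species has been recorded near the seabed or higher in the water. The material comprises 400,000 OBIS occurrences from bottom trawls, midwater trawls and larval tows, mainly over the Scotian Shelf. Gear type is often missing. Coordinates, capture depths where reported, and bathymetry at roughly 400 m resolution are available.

The usual first move would be to delete catches deeper than their grid cell. We will instead flag them, because modest position or depth errors can put a real bottom trawl beneath the mapped seabed. We provisionally expect half of the depth-bearing records to be affected, mostly over the shelf, with few of the rest classed as near-bottom. Because this pattern is not consistent across datasets, a random pilot will set our working figure.

**Regional screen.** Catches reported below 500 m but positioned shoreward of that contour will be excluded. We anticipate losing less than one in a hundred.

**Cell screen.** Using positive-downward depths, we will compute d = capture depth − cell depth and set t from reported accuracy. Catches will be near-bottom when |d| ≤ t, midwater when d < −t, and withheld when d > t. Missing depths and unmatched coastal cells will each be counted.

**Reporting.** Each screen will have its own rejection rate. We will break flags down by survey and station, vary t, and inspect the placement of adult flatfish.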